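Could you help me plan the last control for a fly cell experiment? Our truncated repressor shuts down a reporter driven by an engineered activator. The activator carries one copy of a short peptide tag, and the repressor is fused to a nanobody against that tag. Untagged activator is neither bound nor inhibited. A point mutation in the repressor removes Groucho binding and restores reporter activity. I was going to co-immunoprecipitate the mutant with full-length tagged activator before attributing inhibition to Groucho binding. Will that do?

Yes, that is the right control. A full-length partner can mislead when the inhibitor attaches at several sites, because a remaining attachment can conceal a broken one. Your fusion reaches the activator through one tag and ignores the untagged protein, so any specific band reports on that one contact.

Transfect the same wild-type and mutant fusions that you used in the reporter assay, each with full-length tagged activator. Include untagged activator to show the background. Precipitate the fusion with an antibody that leaves the nanobody free, wash all samples identically, and blot inputs and eluates for the fusion, the activator and Groucho. Judge activator recovery against the amount of fusion on the beads, and check that the mutant is expressed about as well as wild type.

If the mutant keeps the activator and loses Groucho, report that the data support a role for Groucho binding in inhibition. If expression or activator recovery drops sharply, that could explain the restored reporter, and you should try another substitution. You have no need for a series of activator truncations.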